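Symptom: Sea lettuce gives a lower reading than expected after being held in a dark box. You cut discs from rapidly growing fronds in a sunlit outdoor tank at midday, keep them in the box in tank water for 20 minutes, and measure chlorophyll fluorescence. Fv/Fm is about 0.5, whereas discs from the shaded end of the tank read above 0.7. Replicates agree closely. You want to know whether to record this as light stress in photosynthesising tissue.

Diagnosis: Consider the sample's history. After weeks or months of storage or darkness, algae can retain a ratio like this while showing no measurable electron transport, and they need a rapid light curve before being described as active. Your discs came from growing fronds only 20 minutes earlier. Their time in the box was ordinary dark adaptation, so that concern does not apply. The usual interpretation holds, and midday sun has most likely depressed photosystem II efficiency.

Action: Zero the instrument on filtered tank water and make sure that the pulse is saturating. Give both groups the same dark period, temperature and probe distance. Calculate Fv/Fm = (Fm − Fo)/Fm from the minimum and maximum fluorescence, then compare sunlit and shaded material using separate fronds as replicates.

If the gap remains, record reduced maximum photosystem II efficiency consistent with light stress. To decide whether the tank needs more shade, sample again before sunrise. A rebound indicates a reversible daily dip, while a persistently low value suggests longer-lasting stress.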